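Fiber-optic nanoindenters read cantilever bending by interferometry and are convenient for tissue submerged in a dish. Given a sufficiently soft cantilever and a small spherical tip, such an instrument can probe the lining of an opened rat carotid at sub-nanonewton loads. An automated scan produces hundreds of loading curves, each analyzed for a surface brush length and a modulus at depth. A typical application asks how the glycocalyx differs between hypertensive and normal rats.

Whatever the readout, the tip lands on both coated and naked cells. Naked cells that stiffen under load mimic a short brush on a stiff base, dragging down any scan-wide length.

Begin by clustering log length and log deep modulus with a two-component Gaussian mixture. Count the long, soft curves as coated, and quote their proportion as each rat's coverage. Calculate length from those curves exclusively, averaging logarithmically. Transfer from AFM is not established, so check that partial hyaluronidase digestion lowers coverage while the cluster centers stay roughly in place.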